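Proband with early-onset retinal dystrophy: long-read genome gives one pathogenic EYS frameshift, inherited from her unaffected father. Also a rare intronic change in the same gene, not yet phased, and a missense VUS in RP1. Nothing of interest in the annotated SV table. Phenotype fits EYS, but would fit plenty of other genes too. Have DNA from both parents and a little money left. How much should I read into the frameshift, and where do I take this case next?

Treat the frameshift as a good lead, but her EYS genotype is undetermined until you have checked the other allele. EYS disease is recessive, so her healthy father fits, but carriers are common enough for this to be incidental.

Phase the intronic variant first. Existing reads may link it to the frameshift, although EYS spans about 2 Mb, so Sanger testing both parents is often easier. If it is paternal, it is almost certainly in cis and can be set aside. If maternal, it is a candidate that still needs functional evidence. Run SpliceAI and check gnomAD for homozygotes.

Before spending anything, inspect binned depth and phased reads across EYS, including the noncoding first exons and a few megabases either side. Deletions and duplications are well recognised second alleles, and large ones can show in depth yet never reach the SV table. If you used Sniffles, rerun with `--long-del-coverage 1.5`, since its default coverage filter can reject a real deletion, and verify new calls against depth and junction reads. Judge large gains by depth, as tuning may not recover them. Check the unfiltered SV calls for inversions and mobile element insertions too.

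Include the RP1 variant in the parental testing. A lone missense is weak evidence because established RP1 alleles are mostly truncating, though a de novo result or second hit would merit another look.

If you find a deletion or gain, confirm it and test her mother. If the intronic variant is maternal and predicted to alter splicing, spend the remainder on a minigene assay, since EYS is poorly expressed in blood. Otherwise, reanalyse all retinal genes, checking RPGR ORF15 specifically because females can be affected, and revisit the case in a year.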